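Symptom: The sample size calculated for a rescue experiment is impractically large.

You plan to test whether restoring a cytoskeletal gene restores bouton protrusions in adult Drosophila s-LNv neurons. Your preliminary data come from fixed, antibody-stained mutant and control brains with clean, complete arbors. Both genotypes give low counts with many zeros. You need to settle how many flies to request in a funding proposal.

Check the preparation before increasing the numbers. These boutons normally bear many delicate filopodia, which fixation removes without visibly spoiling the arbor. Both genotypes are pushed towards zero, shrinking any real gap. At a given variance, halving the gap roughly quadruples the required sample, and extra brains cannot replace lost structures.

To correct this, collect new preliminary data without fixative, detergent or mountant. Take one brain at a time into saline, secure it on poly-lysine-coated glass and image the reporter's native signal immediately with gentle illumination. Start with a limit of about 15 minutes after dissection, and use repeated stacks to check that terminals stay stable that long. Interleave genotypes within a narrow circadian interval.

Give control, mutant and rescue flies the same reporter copy number and temperature. Membrane-targeted reporters may alter remodelling, and so may a temperature shift used to induce rescue, so apply any shift to all groups.

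Score filopodia blind, calculate one value per brain, and redo the power calculation using that between-brain variance and the smallest rescue worth detecting.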